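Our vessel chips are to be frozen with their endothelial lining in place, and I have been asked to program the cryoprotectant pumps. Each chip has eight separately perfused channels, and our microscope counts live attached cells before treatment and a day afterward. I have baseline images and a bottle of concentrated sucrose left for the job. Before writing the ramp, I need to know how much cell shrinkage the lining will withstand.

I should perfuse parallel channels with sucrose and NaCl at matching measured osmolalities, keeping timing equal and including isotonic controls. Sugar alone cannot isolate volume loss, because it can damage an endothelial lining more than nominally equivalent salt. That isn't seen in every lab, so I'll check by comparing live-count curves on our chips. If they split, I'll recheck the solutions and look for detachment. My shrinkage limit will come from an osmolality where both curves remain high, and then I'll test the complete ramp.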